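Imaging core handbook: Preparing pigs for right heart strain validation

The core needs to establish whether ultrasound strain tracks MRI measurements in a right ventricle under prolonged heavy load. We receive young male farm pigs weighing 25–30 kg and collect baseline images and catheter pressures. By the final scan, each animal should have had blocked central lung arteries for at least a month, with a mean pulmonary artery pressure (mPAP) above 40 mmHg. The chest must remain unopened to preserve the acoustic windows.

Embolize with long silk strands alone. They form durable, fibrin-coated plugs in main and lobar arteries, probably by tangling. Clot dissolves, while beads and short threads tend to give peripheral obstruction and mild hypertension.

1. Cut thirty 15 cm strands of sterile size 0 silk per session, expecting to use 15–30. Length matters most, so never substitute a larger number of short pieces.
2. Ventilate the anesthetized pig with room air at normocapnia, because oxygen and carbon dioxide alter pulmonary tone.
3. Advance a long 6 Fr sheath into one pulmonary artery. Exchange its valve for a Y-connector and insert a thin pressure catheter, so you can measure while injecting.
4. Flush each strand in separately and forcefully from a 10 mL syringe of saline. Single strands let you raise the load gradually.
5. Treat left, right, then left at weekly intervals, so that the smaller territory is blocked first. On the right, inject beyond the cranial lobe branch to preserve a route for blood flow.
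6. End successive sessions when mPAP exceeds 40, 45 and 50 mmHg. Stop earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete angiographic occlusion. Acute right ventricular failure can kill despite these precautions, so include losses in the ethics application.
7. Recatheterize four weeks after session three, expecting mPAP around 50 mmHg. Calculate resistance as (mPAP − left ventricular end-diastolic pressure) / cardiac output, because wedge readings may mislead. Expect roughly 10 Wood units.
8. Verify central plugs by angiography and necropsy. If pressure is low, locate the silk before adding another insult.

The supporting evidence is limited, and 15 cm is not a proven optimum, so review your first animals before booking the rest. Expect a compensated ventricle, which cannot validate strain in overt failure. Silk also causes foreign-body inflammation and differs from organized thrombus.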